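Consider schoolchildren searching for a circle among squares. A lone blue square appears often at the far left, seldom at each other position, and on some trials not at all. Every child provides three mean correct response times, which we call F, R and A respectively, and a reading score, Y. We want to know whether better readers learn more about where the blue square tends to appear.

Suppose blue costs a child time C, and learning removes a fraction L. Then R = A + C and F = A + C(1 − L), giving S = R − F = LC. Thus S can follow reading through capture alone. Estimate C = R − A from separate rare-position trials and calculate (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Split-half covariance sums products of deviations, so children extreme in both halves can dominate it. Re-estimate reliability and the correlations without bivariate outliers (squared robust distance above 13.8). An effect of learning should survive both steps.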